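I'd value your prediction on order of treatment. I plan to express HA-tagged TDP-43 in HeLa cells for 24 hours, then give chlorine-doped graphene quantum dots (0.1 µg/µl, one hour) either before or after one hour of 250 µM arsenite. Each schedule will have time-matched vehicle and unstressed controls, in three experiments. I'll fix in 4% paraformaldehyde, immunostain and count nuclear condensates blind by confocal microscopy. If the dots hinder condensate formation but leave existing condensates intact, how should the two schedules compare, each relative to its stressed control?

I'd expect dots given first to reduce nuclear condensates relative to their stressed control, and dots given afterwards to leave counts close to theirs. With pretreatment, the dots are present when arsenite triggers assembly, so they can interfere. Added afterwards, they meet condensates that have already formed and, on your assumption, cannot dissolve them.

I did wonder about the extra hour, since condensates can disperse once arsenite is removed. But your time-matched vehicle cells get the same recovery, so that shouldn't masquerade as a dot effect. If some condensates are still forming during that hour, late treatment might trim the count slightly, but the clear reduction should come with pretreatment.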